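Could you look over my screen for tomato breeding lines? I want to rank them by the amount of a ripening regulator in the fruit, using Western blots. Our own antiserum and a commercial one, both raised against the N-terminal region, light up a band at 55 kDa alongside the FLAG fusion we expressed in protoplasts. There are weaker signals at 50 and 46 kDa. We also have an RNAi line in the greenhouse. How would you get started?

Antisera raised against one region can share a strong signal from an unrelated protein, and a FLAG fusion can run slowly enough to line up with it. Ranking on 55 kDa could therefore mean breeding for the wrong protein while the regulator sits in a weaker band below.

Start with the RNAi line, which is your most informative material. Harvest it and its parent at the stage when the transcript normally peaks, and confirm substantial silencing. Obtain a C-terminal antibody, then probe equal protein loads with all three reagents, scoring 55, 50 and 46 kDa individually.

Meanwhile, transfect protoplasts with empty vector, the fusion and a tag-free version. Blot these beside fruit extract using antibody against the regulator, and judge position by the tag-free product. There is too little evidence to subtract a standard amount for a tag.

Screen on the band that drops with silencing, is seen from both ends and matches that position. Any of the three could qualify. If silencing is slight, postpone the ranking until you have better depletion.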